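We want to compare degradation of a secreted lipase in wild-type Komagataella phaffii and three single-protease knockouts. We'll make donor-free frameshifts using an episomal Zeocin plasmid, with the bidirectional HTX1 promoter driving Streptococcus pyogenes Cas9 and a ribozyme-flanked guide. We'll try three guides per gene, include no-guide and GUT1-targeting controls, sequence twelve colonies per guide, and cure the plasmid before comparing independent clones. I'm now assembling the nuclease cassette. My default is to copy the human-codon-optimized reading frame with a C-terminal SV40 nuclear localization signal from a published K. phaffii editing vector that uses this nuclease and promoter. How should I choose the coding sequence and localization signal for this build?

The useful question is whether anything that made the published cassette work differs in your build. You are keeping the host, nuclease and promoter, which are the main things that determine how its reading frame behaves.

Human codon usage might look like a mismatch, but that sequence has already supported editing in K. phaffii. You only need enough Cas9 to cut one locus during outgrowth. Recoding for yeast could change expression in either direction, and more Cas9 can burden cells without improving editing, so you would be trading a working sequence for an untested one.

The localization signal follows similar reasoning. SV40 is recognized by conserved nuclear import machinery, and you are copying it on the same protein at the same end. Targeting protease genes changes nothing about import, so an extra or native signal has no evident problem to solve.

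Your editing goal could matter if it required efficient homologous recombination, but donor-free frameshifts rely on end joining, which is dominant in wild-type K. phaffii. Any difference in plasmid copy number or guide activity could affect efficiency, though your screen has room for that. Even at 20% frameshifts overall, 36 colonies would give about seven per gene. The GUT1 control will help distinguish a faulty cassette from poor guides, while the no-guide control helps separate cutting-related colony loss from poor transformation.

Finally, continued Cas9 expression could affect growth or secretion and so confound the lipase comparison. Curing the plasmid removes that burden, and independent clones guard against incidental mutations.

Go ahead with your default: copy the human-codon-optimized reading frame and its C-terminal SV40 signal exactly as they appear in the working vector, including the linker.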